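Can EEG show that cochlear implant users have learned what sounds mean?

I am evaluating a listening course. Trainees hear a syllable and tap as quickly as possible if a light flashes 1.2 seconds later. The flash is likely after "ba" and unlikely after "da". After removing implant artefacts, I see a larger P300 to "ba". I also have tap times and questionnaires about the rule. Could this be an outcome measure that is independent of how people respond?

Averages like yours arise from a mixture of trials. Sometimes a listener hears "ba", gets ready and taps quickly. At other times the same listener, knowing just as much, simply waits. The larger P300 seems to belong to the prepared trials, so your subtraction could underrate cautious learners.

Start by linking every correct tap to its syllable. Keep early and late training separate, and likewise listeners who can and cannot state the rule. Extract mean parieto-occipital amplitude at roughly 300–600 ms, plus the central contingent negative variation at 600–900 ms as a sign of preparation. Both finish before your flash.

Now run the two decisive comparisons:

1. Equalise tap time. Give each "da" trial an unused "ba" partner from that listener, with a tap time within 5 ms, preferring the closest in the recording. Average the "ba" minus "da" amplitudes. Redo this at 10 and 15 ms.
2. Keep the syllable fixed. Sort each listener's "ba" trials into speed thirds, pair the quickest with the slowest, and average quick minus slow.

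Plot both against the original difference, with intervals that respect grouping by listener. Search outside your windows with cluster-based permutation tests.

Check that tap times overlap, that pairs really are balanced, and whether listeners who ignore the syllables supply most of them. If you borrowed partners across listeners, rerun without those. Use unaware listeners as an alertness control, because alertness alone should produce a speed effect in them too. Flashes after "da" are rare, so be wary of individual scores.

If the first effect vanishes and the second mirrors the original, call your outcome proactive cue use and add a forced-choice knowledge test. If the first survives all tolerances, you have support for syllable sensitivity beyond speed.

Reports from different groups conflict, so establish this in your implant users. Sorting by speed cannot prove causation, and a faint knowledge signal could go unnoticed.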